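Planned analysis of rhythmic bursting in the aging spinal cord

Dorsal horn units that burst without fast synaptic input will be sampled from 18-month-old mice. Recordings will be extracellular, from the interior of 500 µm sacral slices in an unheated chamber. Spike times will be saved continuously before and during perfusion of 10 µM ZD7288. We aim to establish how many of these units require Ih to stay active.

The measurement window will be fixed from voltage-clamp recordings matched for depth, temperature and perfusion rate, at the point where loss of Ih levels off near 100%. Steady bursting cannot identify that point, because it may persist while the current is partly blocked.

Failing calibration, we will perfuse for 90 minutes and compare the closing five with the five preceding ZD7288, treating vehicle slices identically. This default is provisional, as evidence is sparse. Thick, cool tissue can demand 70–90 minutes for almost total block, so a brief application would risk undercounting dependent bursters.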